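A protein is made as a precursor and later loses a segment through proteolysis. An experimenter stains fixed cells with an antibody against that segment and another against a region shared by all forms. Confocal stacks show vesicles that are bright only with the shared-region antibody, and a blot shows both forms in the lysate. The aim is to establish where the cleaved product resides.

Let P and C be local precursor and cleaved protein, and let a be the fraction of precursor epitopes accessible. With ideally calibrated signals, total staining is T = P + C and segment staining is S = aP. Therefore, T − S = C + (1 − a)P.

Subtraction gives C only when no precursor is hidden. Denaturation exposes epitopes on blots, but folding or binding can lower a inside particular compartments.

Setting C near zero isolates the error. Therefore, find precursor-containing cells with no cleaved band on a reducing blot, and stain and image them identically. For each antibody, measure punctateness as 100 × standard deviation / mean cytoplasmic intensity in summed stacks, excluding nuclei, and calculate three-dimensional Pearson's correlation with a vesicle marker. Compare the between-antibody gaps using at least three independent cultures.

A gap that survives in the control, or a missing control, leaves the form unassigned. A gap confined to cleaving cells supports an assignment, which vesicle blots should confirm.

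This model does not prove masking. Blots can miss trace cleavage, and antibody specificity needs checking in knockouts.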